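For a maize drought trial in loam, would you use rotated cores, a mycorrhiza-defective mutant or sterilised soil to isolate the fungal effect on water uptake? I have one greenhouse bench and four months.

I'd use sterilised soil, with the fungus added back to half the pots and the other microbes restored to all. It fits four months and needs no special seed, although it measures the whole fungal effect, including better nutrition.

- Cross inoculation with watered and droughted treatments, using eight replicates in randomised blocks. That makes 32 pots of 8 to 10 litres, with one plant each.
- Mix the loam 1:1 with sand, steam it for an hour on two successive days, and rest it for two weeks to let the chemistry settle.
- Add Rhizophagus irregularis inoculum at about 5% by volume, and autoclaved inoculum to controls. Give every pot a live soil filtrate passed through a filter of about 10 to 20 µm.
- Grow for six weeks, staining roots from spare pots at week four to confirm colonisation. Then hold pots by weight at about 75% or 35 to 40% of water-holding capacity for three weeks.
- Cover the soil and weigh daily for transpiration. At harvest, measure leaf water potential, leaf area, root and shoot mass, shoot phosphorus and colonisation.

The main trap is plant size. Mycorrhizal maize is often bigger and dries its pot sooner, so compare transpiration per unit leaf area at equal soil moisture. If there's room, add uninoculated pots with extra phosphorus as a size-matched control.

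A mutant is better if you want living field soil and already have seed with a matched wild type. Otherwise, sourcing it could consume your four months, and you'd still need to check that the genotypes behave alike without fungi.

Rotated cores suit the narrower question of whether hyphae draw water from soil that roots cannot reach. The plant stays colonised either way, and rotation also breaks soil contact, so water flow changes regardless of fungi. Even unrotated mesh can lose contact with drying loam, so extra depletion with hyphae may only restore flow that undivided soil would allow anyway. This depends on the soil, so if you use cores, measure water flow in drying, fungus-free soil with and without mesh, and compare both treatments with those baselines. To demonstrate direct transport, I'd add a mesh compartment behind a 3 mm air gap and label it with deuterated water, though that won't tell you the benefit in undivided soil.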